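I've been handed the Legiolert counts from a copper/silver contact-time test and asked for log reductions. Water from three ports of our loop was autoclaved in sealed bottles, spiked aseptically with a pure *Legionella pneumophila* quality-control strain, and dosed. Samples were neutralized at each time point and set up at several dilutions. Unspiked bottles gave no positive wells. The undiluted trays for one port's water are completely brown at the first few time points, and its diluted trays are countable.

Do I need to establish what grew before using these numbers? Brown wells mislead when a sample carries other bacteria that grow in the medium. A resident of one port can then saturate tray after tray while other locations give true positives. With water taken straight from the loop, I would check random positive wells from every tray by species-specific PCR.

This water was autoclaved, though, and the only organism added was the pure strain. Whatever lived in the ports is dead, and the unspiked bottles agree with that. I can count the brown wells as *L. pneumophila* without PCR.

So I'll do the ordinary calculation. For each bottle and time, I'll choose a tray within the countable range, look up the most probable number from its large and small positive wells, and correct for sample volume and dilution. The completely brown trays go in as above range. Each log reduction is log10(starting concentration/concentration at that time), and I'll report the values separately for the three waters.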